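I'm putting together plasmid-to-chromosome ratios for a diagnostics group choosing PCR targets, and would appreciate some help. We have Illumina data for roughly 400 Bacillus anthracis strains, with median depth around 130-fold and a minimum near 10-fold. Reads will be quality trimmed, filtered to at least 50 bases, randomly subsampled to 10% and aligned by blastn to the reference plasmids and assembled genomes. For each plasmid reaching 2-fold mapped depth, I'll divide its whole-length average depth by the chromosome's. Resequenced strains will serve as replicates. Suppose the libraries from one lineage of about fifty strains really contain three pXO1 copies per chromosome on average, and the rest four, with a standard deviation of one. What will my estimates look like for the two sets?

Let's walk the reads through and see whether any step treats plasmid differently from chromosome. Your three and four copies are already in the libraries, so extraction and amplification are behind us. Trimming and the length filter could act unevenly through base composition, but pXO1 and the chromosome differ by only about three percentage points of GC, so we expect little effect.

Next we discard 90% of the reads, which looks drastic. Random sampling reduces both depths equally, so the question is noise. The median library falls to 13-fold on the chromosome and the worst to about 1-fold. Even there, three copies of a 182 kb plasmid give roughly 5,500 reads, assuming 100 bases each. That means counting error of about 1.4%, or roughly 0.4% at median depth. We would need errors of tens of percent to compete with a standard deviation of one copy.

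Then comes the 2-fold cutoff, which could remove low values and raise the mean. At median depth it excludes only ratios below about 0.15. In the very shallowest libraries it excludes ratios below two, so we could lose an occasional strain, but too few to shift either group much unless that lineage is unusually shallow throughout. We can rerun those with all their reads.

Finally, blastn can report several hits per read, inflating depth over repeats. Those are a small share of either sequence, and counting each read once keeps the effect minor.

So we should get estimates centred near three for the lineage and four for the rest, each with a standard deviation barely above one. Individual strains will overlap considerably, but the standard errors of the means will be about 0.14 and 0.05, making the one-copy difference clear. For the diagnostics group, both sets offer several pXO1 templates per chromosome on average, with the difference worth only about 0.4 PCR cycles.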